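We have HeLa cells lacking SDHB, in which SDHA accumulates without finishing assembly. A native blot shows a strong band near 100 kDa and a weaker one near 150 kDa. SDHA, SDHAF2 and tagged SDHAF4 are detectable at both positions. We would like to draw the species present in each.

Begin with what an antibody reports. Its signal at a position is roughly the sum, over all species migrating there, of abundance multiplied by copies of its target. Three signals can therefore come from one species or several.

Position, in turn, depends on shape and charge as well as mass. Disordered SDHAF4 can carry a complex far above its calculated position, and its self-oligomers can occupy several positions without SDHA. Adding masses thus cannot tell us which species enter the sum.

It follows that we must measure each candidate's position. Run every purified component in a dilution series, plus cold, composition-checked complexes, beside the extract, and probe whole lanes. If SDHA–SDHAF4 and the ternary complex appear near 150 kDa, remove them from the 100 kDa sum. That leaves SDHA–SDHAF2, possibly free SDHA, and separate SDHAF4 oligomers. For membrane proteins, position also depends on detergent and lipid, so elimination requires matched conditions or spiked extract.

Draw contacts only where co-immunoprecipitation agrees. Some laboratories place these complexes below 100 kDa, so verify the positions locally.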